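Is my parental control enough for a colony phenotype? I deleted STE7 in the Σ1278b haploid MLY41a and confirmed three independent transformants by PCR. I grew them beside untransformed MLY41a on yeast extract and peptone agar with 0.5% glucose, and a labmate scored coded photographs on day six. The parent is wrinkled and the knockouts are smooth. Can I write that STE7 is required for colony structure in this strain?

A knockout inherits every mutation in its parent, so comparing the two measures the deletion's effect together with any interaction it has with those mutations. In this lineage, the known trouble comes from MLY40α, which carries a RIM15 nonsense allele, 1216G>T. That allele barely changes colonies alone, but it makes the otherwise weak tpk2Δ and mga1Δ phenotypes look strong. Knockouts from that stock should be treated as double mutants and remade in a verified RIM15⁺ parent.

You used MLY41a, the partner with intact RIM15, so this problem does not apply. Your control also matches in ploidy and mating type, which means that the mild, separate tendency of MATα colonies to be less complex cannot contribute. Your medium and scoring day are suitable, and agreement among independent transformants argues against a stray mutation acquired during transformation.

Go ahead with the ordinary reading, without rebuilding or crossing anything. Show the parent and knockouts together, give their scores, and state that STE7 is required for colony structure in MLY41a under these conditions.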